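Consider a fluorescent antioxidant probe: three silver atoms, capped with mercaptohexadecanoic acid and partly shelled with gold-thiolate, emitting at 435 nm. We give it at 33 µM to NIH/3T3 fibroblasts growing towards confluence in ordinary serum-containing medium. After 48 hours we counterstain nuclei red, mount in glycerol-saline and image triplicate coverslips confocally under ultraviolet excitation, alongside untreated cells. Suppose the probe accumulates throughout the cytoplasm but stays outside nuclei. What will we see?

Emission at 435 nm is violet-blue, so we can readily separate the probe from the red counterstain. We might wonder whether the cells' own fluorescence could mislead us, since ultraviolet light also excites NADH, which emits in the blue. However, that background is usually faint, and washing and mounting tend to reduce it if the cells are fixed. It is also present in our untreated cells, so imaging both sets at identical settings lets us distinguish the added signal from a probe that has accumulated for two days.

Because the probe fills the cytoplasm, its fluorescence will trace each cell body and its processes. Confocal sectioning rejects most light from above and below the focal plane, so a section through a nucleus will show a gap in the blue channel, filled by the counterstain.

Across the three treated coverslips, we will see spread fibroblasts with blue cytoplasm surrounding distinct red nuclei, with little overlap of the colours. The untreated cells will show red nuclei with, at most, a dim blue haze.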